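How much of what I detect have I made myself? I've been reading about oxygenases that make peroxide rings. Supplying extra iron can replace the real product with an isomer, probably because free iron splits the peroxide, and the enzyme gets credited with the wrong reaction.

Then there is PCR of two splice forms. Long and short strands pair into looped hybrids, giving gel bands that resemble new transcripts. The mechanisms differ, but both procedures generate extra species at the expense of the real ones.

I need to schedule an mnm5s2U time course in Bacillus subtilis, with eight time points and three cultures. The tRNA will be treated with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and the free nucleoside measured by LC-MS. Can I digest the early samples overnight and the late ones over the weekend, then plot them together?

My measurement also follows a reactive step, whose extent could determine how the material is divided among forms. The digest takes the place of the iron or the cycling. If my batches divide differently, I could mistake that for regulation. I can't simply omit the enzymes as one omits the iron, so I must account for their products.

This mixture can release mnm5s2U partly as an unidentified species 154 Da heavier, apparently while cleaving a resistant dinucleotide. I should suspect undercounting in Bacillus even if the dinucleotide fades and spikes recover well.

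I'll first vary time and enzyme dose on one pooled sample, following positive ions at m/z 304.096, 610.121 and about 458.1. The response-corrected total should stay constant. Then I'll give every sample one digestion time, reporting lower bounds if substantial extra forms can't be calibrated.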